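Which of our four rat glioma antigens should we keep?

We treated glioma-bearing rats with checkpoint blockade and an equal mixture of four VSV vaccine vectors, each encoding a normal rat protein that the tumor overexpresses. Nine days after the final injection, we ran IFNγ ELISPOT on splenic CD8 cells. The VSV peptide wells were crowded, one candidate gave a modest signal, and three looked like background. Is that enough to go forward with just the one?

Keep all four until you have tested them about a month after the final injection. Day 9 suits the antiviral response, but CD8 responses to a VSV-encoded tumor self-antigen can grow between days 10 and 30, just when you would expect contraction. Each of your vectors also went in at a quarter of the total dose. At that share, a real immunogen can look blank early and be positive three weeks later.

I would repeat it this way.

1. Make the deciding harvest about 30 days after the last dose. Include a day 10 cohort for kinetics, but reject nothing on it alone.
2. Assign rats to harvest dates beforehand, and use your survival curves to start treatment early enough for controls to last. Record deaths, since survivors tend to be stronger responders and inflate late averages.
3. Compare candidates at equal dose per vector, and retest pool negatives singly at full dose.
4. At both harvests, include an irrelevant-antigen vector matched for total dose and blockade, plus blockade alone. Blockade can expand antitumor responses by itself, and vector without tumor antigen can suppress them.
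5. Plate purified CD8 cells unstimulated and against glioma cells, unrelated tumor cells, candidate peptides, and a VSV peptide. At day 30, keep the early plating density and add a lower one in case wells get crowded.
6. Calculate net spots per million as (stimulated spots − unstimulated spots) × 10^6 / CD8 cells plated.
7. Keep candidates that exceed vector controls from the same day, checking that the signal is specific to the encoded antigen. If counts are borderline but climbing, sample later.

The evidence for this delay is thin and comes from mice, so day 30 is a starting point. Your two cohorts will help show whether rats behave similarly. Whether a positive antigen controls gliomas needs its own experiment.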